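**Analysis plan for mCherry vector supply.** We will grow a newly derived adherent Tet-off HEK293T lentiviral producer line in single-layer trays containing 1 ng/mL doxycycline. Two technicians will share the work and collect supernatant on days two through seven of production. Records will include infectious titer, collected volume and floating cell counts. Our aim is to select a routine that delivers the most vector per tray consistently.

The instinctive choice is to wash out the doxycycline and rank trays by early titer. However, washing tends to reduce and scatter total output, probably by unsettling the monolayer, while medium replacement alone induces adequately. Our default will therefore be draining and refilling with doxycycline-free medium, with no rinse. The primary endpoint will be Σ(titer × collected volume) / tray area, reported with its spread between trays. Because existing evidence is slim and our line is new, each technician will also run replicate washed trays for comparison on that endpoint.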